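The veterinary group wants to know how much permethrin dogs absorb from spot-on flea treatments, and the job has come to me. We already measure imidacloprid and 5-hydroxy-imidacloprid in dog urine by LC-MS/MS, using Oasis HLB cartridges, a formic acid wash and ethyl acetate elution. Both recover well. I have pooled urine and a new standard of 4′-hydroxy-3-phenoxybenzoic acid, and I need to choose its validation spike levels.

I could copy our existing levels, but good recovery of neutral compounds says little about a phenolic acid. With this wash and eluent, I should expect HLB to give back only about a tenth of it. Bond Elut Plexa may recover nearly all of it while losing most of my hydroxy-imidacloprid. The evidence is thin and may not carry over to dogs, so I will compare both sorbents with all three analytes first.

Each sorbent gets blanks, three aliquots spiked before extraction and three spiked afterwards. Recovery is 100 × pre-extraction spike area / post-extraction spike area. If the pool already contains an analyte, I will spike its labeled analog.

I will also analyze the load effluent, the wash and a second elution with methanol. Analyte in the first two means poor retention, while analyte in the last means I should try another eluent. If nothing suits everything, the compound needing the most sensitivity decides, and poorly recovered ones get their own labeled standards.

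Spike levels come last, based on recovery multiplied by the matrix factor (post-extraction spike area / solvent standard area).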